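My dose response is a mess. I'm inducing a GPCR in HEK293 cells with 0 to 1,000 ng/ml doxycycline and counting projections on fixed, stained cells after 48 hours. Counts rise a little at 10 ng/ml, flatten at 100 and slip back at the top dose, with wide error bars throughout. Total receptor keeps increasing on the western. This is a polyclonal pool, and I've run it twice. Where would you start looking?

I'd start with expression in individual cells, since a western averages over the pool.

1. Uneven induction is likeliest. Fix, then stain for the receptor, ideally at the surface, and plot projections against signal per cell. If a trend emerges, sort a narrower population or pick clones.
2. High expression may stress cells or trap receptor inside. Look for rounding, cell loss and intracellular staining, and try 24 hours. Include parental cells at 1,000 ng/ml to test doxycycline itself.
3. Fixation or staining may lose fine projections. Compare with a live membrane stain, and count live if they differ. Even membrane dyes can miss very thin strands, so check that your stain reaches the tips seen in the receptor channel.

The response may also simply saturate early, and two noisy runs don't establish that dip. Repeat with 0, 1, 3, 10, 30, 100 and 1,000 ng/ml at matched, low density, scoring blind.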